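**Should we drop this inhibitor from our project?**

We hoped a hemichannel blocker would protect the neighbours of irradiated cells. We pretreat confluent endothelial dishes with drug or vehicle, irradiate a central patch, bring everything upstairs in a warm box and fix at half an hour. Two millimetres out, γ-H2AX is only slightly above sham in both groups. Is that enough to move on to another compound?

**Best answer**

Keep it for now, because the trip may have removed much of the response you wanted to block. Neighbouring cells apparently regenerate the signal, and jostling likely dilutes the messengers they need. Sham subtraction cannot recover that.

Rerun drug and vehicle, each with shams, keeping everything warm and unmoved from irradiation through fixation. Judge protection by vehicle excess minus drug excess, provided the vehicle response is clear. The movement effect is not firmly established, so include carried vehicle dishes and shams to see how much your stairs cost you.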